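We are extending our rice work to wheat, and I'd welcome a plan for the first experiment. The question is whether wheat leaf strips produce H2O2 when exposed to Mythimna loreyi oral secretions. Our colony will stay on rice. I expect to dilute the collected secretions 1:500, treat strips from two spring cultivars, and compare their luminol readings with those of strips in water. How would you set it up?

I would change the secretion preparation. Crude material from rice-fed M. loreyi suppresses luminol light at 1:500 without any tissue, so switching plants won't avoid the problem. If the wheat traces stayed flat, you couldn't exclude a burst, and strips in water wouldn't help because their signal isn't suppressed.

Try dialyzing the secretions in 3.5 kDa cut-off tubing and applying the retained portion at a final 1:100 to strips rested in sterile water. Measure before addition and one, three and five hours later, with water controls for both cultivars. Also mix 2 µM H2O2 in water with and without that portion at 1:100, and read with luminol after five minutes. A weaker signal with it shows interference.

Is this sure to work? No. You can rely on the crude material dimming the signal, and on these conditions distinguishing highly responsive engineered rice from ordinary rice. In wheat they are only worth a try, and dialysis isn't guaranteed to clear the interference. Begin with a small wheat pilot, and run the tissue-free pair on the same day.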